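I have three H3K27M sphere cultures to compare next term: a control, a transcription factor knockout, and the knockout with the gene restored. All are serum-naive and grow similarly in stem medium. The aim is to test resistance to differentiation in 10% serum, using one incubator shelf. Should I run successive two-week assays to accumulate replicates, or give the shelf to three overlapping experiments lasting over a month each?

The choice turns on how long a culture gets before I call it a failure. A cutoff that arrives too soon lumps the late with the incapable, and repetition only reproduces the mistake. Certain mutant mice seem beyond help from an implantation signal given on the normal day, simply because their uteri become ready a day later.

Here it is the cells with the gene that need time. At two weeks all three cultures will probably be flat, with regrowth still to come. I would see little knockout effect and nothing to rescue.

The long experiments get the shelf. I will start each T25 with a million cells, leave them unpassaged through the die-off, and return floating cells at feeding. The main readout will be floating spheres at weeks four to five, accepting that rescue may be partial. When I check expression, I will keep spheres separate from adherent cells, because even controls can lose the factor while attached.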